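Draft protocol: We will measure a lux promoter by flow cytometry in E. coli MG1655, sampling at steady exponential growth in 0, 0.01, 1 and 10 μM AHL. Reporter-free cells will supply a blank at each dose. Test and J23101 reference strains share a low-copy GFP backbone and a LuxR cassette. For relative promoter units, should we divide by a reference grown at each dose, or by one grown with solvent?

Comments: Autofluorescence is the obvious objection, but your blanks cover it. The choice turns on whether the benchmark should experience the variable under study. That helps when both strains suffer the same disturbance, but a response belonging to the benchmark alone enters the result upside down. In viral entry screens, a supposedly universal control envelope fails on some cell lines, probably because its own route is blocked, and dividing by it inflates the other scores.

Here the vulnerable control is J23101. If it dims as the dose rises, you will credit the lux promoter with range that it lacks.

LuxR and AHL together can repress J23101 in TOP10 cells. Your strain and reporter differ, so the effect needs checking, but take the second option.

1. Grow the LuxR-bearing reference with solvent only, and divide every blank-subtracted test value by its blank-subtracted value.
2. As a diagnostic, grow J23101 with and without LuxR, each with and without 10 μM AHL.
3. Treat a PlacIQ reporter likewise. Specific repression should lower only J23101, and only with both components. If both promoters fall, suspect a global effect.
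4. State with your results that the reference had LuxR but no AHL.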